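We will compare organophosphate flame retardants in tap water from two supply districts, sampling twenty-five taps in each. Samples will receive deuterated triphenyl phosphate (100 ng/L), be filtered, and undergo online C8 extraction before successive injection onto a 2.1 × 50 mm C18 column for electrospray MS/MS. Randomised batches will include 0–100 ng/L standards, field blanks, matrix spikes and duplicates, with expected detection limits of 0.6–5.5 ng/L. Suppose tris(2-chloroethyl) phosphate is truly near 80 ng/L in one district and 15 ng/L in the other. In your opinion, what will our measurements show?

Let's follow tris(2-chloroethyl) phosphate, or TCEP, from the tap. It is water-soluble, barely volatile and slow to hydrolyse near neutral pH, so we expect it to stay dissolved in the bottle and pass through the filter. Any picked up from our equipment should appear in the field blanks.

Our internal standard is more hydrophobic, so some could stay on the filter while TCEP passes, inflating the calculated concentration. That depends on the membrane, which we haven't specified. However, our matrix spikes, taken through filtration, would show it as excessive recovery, and a shared factor would leave the district ratio intact. On the C8 cartridge some TCEP could break through, but the standards take the same route. The spikes also check whether either district's water changes extraction or ionisation. To erase our contrast, we would need a more than fivefold bias between two drinking waters, which is very unlikely.

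Now, could some remain in the valve, cartridge or column and emerge in the next run? Suppose, as a rough and generous allowance, that 1% carries over. An 80 ng/L sample then adds 0.8 ng/L to the next, turning 15 into about 16. Even 5% gives only 19. We would need carryover of tens of percent to blur the districts seriously, and this fairly polar compound washes off readily in the organic part of the gradient. Randomisation spreads any residue across both groups, and blanks following high samples would expose it.

At the detector, both concentrations lie within our calibration range, and 15 ng/L is nearly three times even the highest expected detection limit, although it will be the less precise measurement. We should therefore see a clear, real difference of about fivefold, with one district near 80 ng/L and the other near 15 ng/L, provided spike recoveries are normal.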